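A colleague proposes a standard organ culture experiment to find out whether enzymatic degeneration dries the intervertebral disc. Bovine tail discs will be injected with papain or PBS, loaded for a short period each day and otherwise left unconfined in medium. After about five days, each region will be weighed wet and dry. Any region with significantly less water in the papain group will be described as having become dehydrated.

The weighing is sound, but that description needs a fresh reference. Under these conditions the outer annulus of PBS discs can become wetter than it started, while papain-treated annulus stays near its initial level. The plan would record the controls' gain as the treated discs' loss. Little shift is expected in the inner annulus or nucleus.

Not every lab gets the same result, so my colleague should check fresh against PBS-cultured outer annulus in about five animals and let that pilot set the sample size. Each tail in the main run should then contribute a randomly assigned day 0 disc, washed like the others but neither injected nor loaded. Both cultured groups should be collected after overnight recovery, and all three compared within regions, allowing for animal and multiple testing. Digestion needs its own glycosaminoglycan assay of tissue and medium, since the nucleus can lose about half with hardly any change in water.

I recommend proceeding once the day 0 group is added, with every region reported against both fresh and PBS discs.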